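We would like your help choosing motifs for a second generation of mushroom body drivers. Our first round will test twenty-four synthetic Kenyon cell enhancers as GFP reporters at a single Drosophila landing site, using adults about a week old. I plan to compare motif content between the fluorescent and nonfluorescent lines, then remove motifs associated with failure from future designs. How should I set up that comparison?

First establish which dark lines belong in the failure group. With these enhancers, lines lacking GFP can also lack the Kenyon cell marker Dachshund, despite correct constructs and a shared site. This can involve most or all negatives, so your comparison could reject motifs from enhancers that were never shown to be inactive.

1. Dissect at least ten brains from each dark line, a positive line and the landing-site stock, and process them together.

2. One suitable protocol is to fix for 20 minutes in 4% formaldehyde and block for 3 hours in 5% normal goat serum in PBS with 0.3% Triton X. Incubate overnight at 4 °C with rabbit anti-GFP at 1:1,000 and mouse anti-Dachshund dac1-1 at 1:250. Apply spectrally separate secondaries at 1:500 for 2 hours at room temperature.

3. Include a nuclear dye and a mushroom body marker such as Fas2, using a label that you can distinguish from the mouse Dachshund antibody. Image the clusters from top to bottom against the controls.

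4. If Dachshund is missing throughout the brain, repeat the stain before scoring.

5. If the Kenyon cells and their marker look normal, put the design in the inactive group.

6. If other neurons stain but the Kenyon cell region has neither signal, record both as undetectable, set the design aside and try an outcrossed or independent transformant. Should that show GFP in Kenyon cells, move the design to the active group. Should it show normal cells without GFP, move it to the inactive group. Should both signals stay absent, leave it unresolved.

7. For each motif, compare the fraction of active designs carrying it with the fraction of confirmed inactive designs carrying it. List unresolved designs separately.

If enough confirmed negatives remain, use that comparison to nominate motifs for removal. If hardly any remain, build the second generation from the working designs and postpone excluding motifs.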